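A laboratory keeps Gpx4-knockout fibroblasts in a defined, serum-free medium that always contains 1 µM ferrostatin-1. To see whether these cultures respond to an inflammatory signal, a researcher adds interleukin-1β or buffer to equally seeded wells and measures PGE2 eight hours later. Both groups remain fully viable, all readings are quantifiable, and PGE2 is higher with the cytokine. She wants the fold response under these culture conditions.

Let b be the PGE2 that resting cells would release without ferrostatin-1, and let s be the fraction of that output remaining with the drug. Let r be the fold response to a stimulus while the drug is present. Resting cells with the drug then give b × s, and stimulated cells with the drug give b × s × r.

Dividing the stimulated value by a drug-free control yields s × r. This is how a ferroptosis rescue can deceive: if s is one fifth and r is five, the ratio is one despite a fivefold response. Recovering r requires a control given the inhibitor alone.

Here, ferrostatin-1 is in every well, so the ordinary buffer control already gives b × s. The simple ratio is therefore (b × s × r)/(b × s) = r. Lost consumption of medium lipids adds no term, since no serum is supplied and no cells are dying.

She should proceed as usual. She can take the log of cytokine over buffer in each independent experiment, calculate the mean and its confidence interval, and exponentiate both to obtain the fold response in this medium.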